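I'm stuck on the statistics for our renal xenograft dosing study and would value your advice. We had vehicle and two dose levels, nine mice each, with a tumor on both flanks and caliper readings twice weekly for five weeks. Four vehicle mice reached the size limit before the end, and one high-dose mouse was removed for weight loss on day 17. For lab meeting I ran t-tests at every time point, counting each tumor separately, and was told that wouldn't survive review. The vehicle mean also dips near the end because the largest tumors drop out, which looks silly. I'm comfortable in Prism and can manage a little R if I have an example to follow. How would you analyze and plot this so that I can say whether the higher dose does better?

I'd fit a linear mixed model to log tumor volume and compare growth rates. That accounts for repeated readings and paired tumors, and gives you one direct test of high versus low dose.

Make one row per tumor per measurement, with columns for mouse (unique IDs), flank, group, numeric day since dosing began, and volume. Then run:

```r
library(lmerTest)
library(emmeans)
d <- read.csv("tumors.csv")
fit <- lmer(log(volume) ~ group * day +
  (day | mouse) + (day | mouse:flank), data = d)
summary(emtrends(fit, pairwise ~ group, var = "day"),
  infer = TRUE)
plot(fit)
```

Report the high versus low slope difference with its Tukey-adjusted confidence interval and p value. Beating vehicle when the low dose doesn't is not evidence that the doses differ. For growing tumors, 0.693 divided by the slope gives doubling time, which is easier to present.

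If the fit is singular, simplify the flank term to (1 | mouse:flank). If you have zero volumes, add a small constant and check that the choice doesn't change your conclusion. Clearly curved log plots, such as regression followed by regrowth, call for a spline for day.

Keep every mouse's readings up to removal. The model handles the vehicle dropouts reasonably because removal depended on sizes you recorded. Report the day 17 mouse as possible toxicity, and rerun without it as a sensitivity check.

For the figure, plot each mouse's average on a log axis, one panel per group, with the fitted line overlaid and removals marked. If you also show group means, stop each at its first size-limit removal, which eliminates the dip.

A defensible Prism alternative is to average the flanks, fit a log-volume slope per mouse, and compare those slopes by Welch's ANOVA with Dunnett's T3. With nine mice per group, a modest dose difference may remain unresolved either way, so read a wide interval as inconclusive.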